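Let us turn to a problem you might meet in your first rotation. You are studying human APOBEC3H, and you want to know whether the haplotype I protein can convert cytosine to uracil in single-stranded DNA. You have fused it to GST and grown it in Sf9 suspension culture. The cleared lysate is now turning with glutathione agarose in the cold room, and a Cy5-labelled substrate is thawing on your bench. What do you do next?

Most of you would elute the protein and assay the solution. Unfortunately, this particular fusion can emerge with no detectable activity, even though it was working on the resin. You would see uncut DNA and write off a functioning enzyme.

So bring the DNA to the beads, and do it today, because they lose activity even in the cold. Wash them, suspend them at 50% in reaction buffer, and pipette 18 µL through a wide-bore tip. Add 2 µL of 1 µM substrate and keep everything moving for two hours at 37°C. Now collect the supernatant. Uracil DNA glycosylase removes the new uracils, alkali cuts at those sites, and a denaturing gel separates the pieces. After background subtraction, the cut band's share of both bands is your fraction deaminated. Leave out glycosylase, or use the E56A mutant, and that band should disappear.

Why does this work? Perhaps immobilisation stabilises the protein, but we do not know, and the evidence covers one construct. You can check by splitting a batch, eluting half and assaying equal amounts of each.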